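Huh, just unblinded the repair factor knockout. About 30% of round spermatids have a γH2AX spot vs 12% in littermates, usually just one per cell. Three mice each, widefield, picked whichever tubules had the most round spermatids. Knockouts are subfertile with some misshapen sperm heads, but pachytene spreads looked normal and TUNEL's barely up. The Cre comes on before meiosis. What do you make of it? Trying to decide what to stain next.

My first suspicion is that the single spot marks sex chromatin, with stage sampling possibly inflating the difference. Persistent breaks remain plausible, since normal pachytene spreads and low TUNEL don't exclude a few lesions.

Stain γH2AX with PNA for staging and H3K9me3 or HP1β to show the chromocentre and adjacent sex chromatin. Take confocal z-stacks of systematically sampled tubules, recode the slides and compare matching stages, with about 200 cells per mouse and mice as replicates. Check single planes for spots on the acrosome and exclude any you find, since the antibody may cross-react there, though this is unconfirmed and often absent in round spermatids.

If stage matching removes the gap, it was sampling. Spots consistently on sex chromatin suggest retained or altered chromatin marking. Spots elsewhere inside the nucleus favour damage, so follow with 53BP1 and, if needed, a neutral comet assay on enriched round spermatids. For the misshapen heads, TNP1 and PRM2 would then test chromatin packaging.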